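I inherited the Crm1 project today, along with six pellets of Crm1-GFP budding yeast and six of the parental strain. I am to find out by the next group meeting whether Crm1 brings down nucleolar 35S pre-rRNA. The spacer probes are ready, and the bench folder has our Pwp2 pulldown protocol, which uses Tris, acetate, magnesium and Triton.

I shouldn't copy that protocol. A buffer that suits Pwp2 can cost Crm1 every precursor, so I could wrongly rule out 35S. My binding and wash solution needs the full exportin recipe: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, plus protease and RNase inhibitors. That ought to retain 35S, 27S and 20S without my supplying Ran. The evidence is slim, so I'll divide my first lysate between the two buffers.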